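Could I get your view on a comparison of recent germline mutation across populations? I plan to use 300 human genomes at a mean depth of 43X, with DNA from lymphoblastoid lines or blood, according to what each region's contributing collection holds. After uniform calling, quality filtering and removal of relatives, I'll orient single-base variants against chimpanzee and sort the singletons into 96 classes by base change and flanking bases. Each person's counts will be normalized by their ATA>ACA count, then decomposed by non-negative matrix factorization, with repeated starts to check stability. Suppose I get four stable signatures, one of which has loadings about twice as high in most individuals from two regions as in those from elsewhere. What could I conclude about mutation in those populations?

Reading singletons as recent germline mutations assumes that the sequenced DNA represents the inherited genome. Blood usually comes close, because it is polyclonal and most somatic mutations are too dilute to call. Lymphoblastoid lines often become dominated by one or a few clones. Mutations from the founding B cell and from culture can then approach 50% allele fraction, passing as good heterozygous calls at 43X. Being private and derived, they fall precisely among the singletons, and uniform filtering will not reliably remove them.

The amounts are comparable enough to matter. Roughly, each person in this panel might carry ten thousand to several tens of thousands of true singletons, while a clonal line can add hundreds to thousands with a distinct spectrum. That could readily double one signature's loading. Because DNA source follows collection and region, the excess would look geographical. Dividing by ATA>ACA does not remove a change in spectral shape, and repeated starts would recover a consistent artefact just as stably as a real process.

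The result alone would therefore support no conclusion about germline mutation in those populations. If the two regions were supplied as cell lines, somatic or culture mutations would be the leading explanation. Loadings should be compared by DNA source and collection, ideally within populations or in paired blood and line samples, and the signature's variants checked for low allele fractions. The analysis should then be repeated on doubletons shared by unrelated people, which culture rarely creates. Persistence there and in blood-derived DNA would support a real population difference.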